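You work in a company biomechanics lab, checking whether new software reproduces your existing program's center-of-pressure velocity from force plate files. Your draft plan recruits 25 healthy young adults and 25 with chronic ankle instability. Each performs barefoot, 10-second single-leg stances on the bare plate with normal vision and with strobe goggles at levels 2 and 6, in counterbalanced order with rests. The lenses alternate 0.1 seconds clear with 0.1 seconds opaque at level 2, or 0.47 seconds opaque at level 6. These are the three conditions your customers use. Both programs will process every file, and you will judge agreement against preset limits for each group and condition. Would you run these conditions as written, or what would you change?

Start with what is being compared. Both programs receive exactly the same file, so anything that changes how a person sways changes the input to both. Fatigue, practice and differences in ankle history would matter greatly in a study of balance. Here they mostly add variety to the files, and the rests and counterbalancing keep them from piling up in one condition.

Next, consider whether the goggles do what we need. At level 2 the lenses are clear half the time, and at level 6 they are clear for about 18% of it. The cycles repeat at 5 and roughly 1.8 times per second, so any rhythm they introduce into sway could fall where the programs' filters behave differently. That would be a real disagreement that customers would meet, and we would want the test to reveal it. Even if the two levels produced similar sway, the comparison would hold, because we are not trying to tell them apart.

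Could the hardest condition leave us short of usable files? People with unstable ankles may occasionally touch down at level 6. However, ten seconds on a firm surface is usually manageable for such people even with their eyes closed, and here they get regular glimpses of the room. Widespread failure is unlikely. Ten seconds is also short for estimating someone's typical sway, but both programs summarize the same ten seconds, so that does not weaken the pairing.

Finally, think about how agreement is judged. Pooling everyone could hide an error that appears only at high velocities, but preset limits for each group and condition guard against that. Twenty-five pairs in each is reasonable when the differences come from computation alone and should be small.

I would run the conditions as written. They match what your customers use, cover a useful range of sway, and give both programs identical inputs. I am confident that this design answers your question.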